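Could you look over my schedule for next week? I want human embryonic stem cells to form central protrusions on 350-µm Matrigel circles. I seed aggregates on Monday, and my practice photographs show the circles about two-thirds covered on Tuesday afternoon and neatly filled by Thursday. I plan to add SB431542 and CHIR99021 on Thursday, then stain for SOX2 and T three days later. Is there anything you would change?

Move induction to Tuesday afternoon. Islands that are full when the compounds arrive mostly become domes, whereas those with room left usually protrude.

1. Feed on Tuesday morning and inspect that afternoon. Start when most islands are at least about half covered and still show bare matrix. If this batch has already filled them, reseed with fewer cells.
2. Give 10 µM SB431542 and 3 µM CHIR99021 for three days, replacing the medium daily. Expect the center and edge to separate on day two and upward growth during day three.
3. Collect confocal stacks and examine side views. Count a colony as protruding only if it has a localized elevation above a flat base. A curve spanning the whole island is a dome.

Keep your stain, but score it separately. Thursday's crowded colonies would probably also show a SOX2 center and T edge, so those markers could not tell you that you had started late.

The best coverage is not precisely known. To tune it, compare protrusion frequency and height after starting at roughly 50%, 70%, 90% and full coverage.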